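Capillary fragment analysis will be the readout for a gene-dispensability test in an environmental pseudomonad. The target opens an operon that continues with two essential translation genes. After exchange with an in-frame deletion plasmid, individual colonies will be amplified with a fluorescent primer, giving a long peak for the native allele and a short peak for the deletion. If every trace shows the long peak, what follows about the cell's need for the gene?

Start from what produces a short peak. An integrant must resolve to the deletion, survive with that altered operon, form a colony, and be picked. The instrument sees only the end of that chain.

Let f be the fraction of segregant colonies carrying the deletion. The chance of finding none among n independent picks is (1 − f)^n. An essential target makes f zero. So does a deletion that removes an internal promoter needed by essential genes downstream. Even a viable mutant with f = 0.02 escapes 50 picks about 36% of the time. All three situations can give identical traces, however precise the sizing.

What is needed is an allele that removes the target, could sustain downstream transcription, and can be selected if rare. A co-oriented resistance cassette fits. In Pseudomonas aeruginosa PAK, the dispensable gene lbcA accepts such a cassette yet resists in-frame deletion. The cause is unsettled, and the observation is bench knowledge of one locus with no measured frequencies, so treat it here as an outcome to prepare for.

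The procedure follows from this.

1. Alongside the deletion, build a sacB vector with aacC1 in the operon's direction between flanks of about 0.5 kb.
2. Isolate integrants of both, resolve them without gentamicin, and counterselect on LB agar with 10% sucrose.
3. Type about 50 segregants each, adding a junction primer that gives the cassette a distinct peak.
4. If deletion peaks appear, check downstream expression and use those clones.
5. Otherwise, try the retained cassette first, confirming vector marker loss and the replacement by colony PCR. Reasonable, untried precautions are a cassette with its own promoter and no terminator, gentamicin during this counterselection, no later excision, and downstream transcript measurements.
6. Complement with the target alone before assigning it a phenotype.

Lay out the capillary run for both designs, and score the gene as dispensable if either gives a verified null.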